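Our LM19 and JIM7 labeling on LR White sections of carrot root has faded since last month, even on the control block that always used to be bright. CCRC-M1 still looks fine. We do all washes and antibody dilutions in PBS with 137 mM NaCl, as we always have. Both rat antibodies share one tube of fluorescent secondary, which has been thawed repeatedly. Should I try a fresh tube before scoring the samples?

Scoring now would mistake a labeling failure for scarce pectin, since your positive control has faded too. Weak rat antibodies beside a bright CCRC antibody can reflect salt when washes or secondary diluent contain 500 mM NaCl. Yours contain 137 mM and have worked before, so keep your PBS.

Go ahead and compare fresh and old anti-rat secondary on adjacent control sections, with equal exposures and a no-primary control for each. If the fresh tube restores labeling, restain your samples with it. If it does not, check the primaries next.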